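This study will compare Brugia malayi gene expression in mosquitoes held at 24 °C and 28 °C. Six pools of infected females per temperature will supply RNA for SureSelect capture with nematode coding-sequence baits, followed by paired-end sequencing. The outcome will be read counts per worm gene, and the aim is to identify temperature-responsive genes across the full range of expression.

Poly(A) RNA will be selected before library construction and capture. Without this step, abundant rRNA persists, and equal coding counts cost about two to six times the sequencing.

Because laboratories' results vary, the least infected pool will first be captured with and without selection and sequenced lightly. Reads will be aligned to a joint host and parasite reference, retaining multimappers to reveal repeated rRNA loci. Coding totals will omit genes overlapping rRNA. Total RNA will be substituted if it reaches our coverage goal affordably. Otherwise, a better coding yield from selection will commit all twelve pools to it.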